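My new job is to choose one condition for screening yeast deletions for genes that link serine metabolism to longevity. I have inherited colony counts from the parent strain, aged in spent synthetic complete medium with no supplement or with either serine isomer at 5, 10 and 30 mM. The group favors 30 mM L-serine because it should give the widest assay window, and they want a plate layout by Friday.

The hit list will depend on what produces the benefit at my chosen dose. At 10–30 mM, D-serine can also extend lifespan, though less than L-serine, despite being unable to replace it as a nutrient. High-dose L-serine might share that unexplained activity. A mutant missing a relevant gene could then still respond, and I would discard it. Loss of FSF1, for example, can abolish the benefit at 5 mM while leaving a strong one at 30 mM.

I will first calculate mean lifespan differences from the parent counts: L minus untreated, D minus untreated and L minus D, each with a confidence interval. Then I will screen where L clearly helps and D stays close to untreated. That is probably 5 mM, but the threshold is known from just one strain and medium, so our counts must decide.

Every deletion gets its own untreated wells, because some will already be long-lived. I will retest hits with both isomers at higher doses and confirm that they still respond to glucose restriction.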